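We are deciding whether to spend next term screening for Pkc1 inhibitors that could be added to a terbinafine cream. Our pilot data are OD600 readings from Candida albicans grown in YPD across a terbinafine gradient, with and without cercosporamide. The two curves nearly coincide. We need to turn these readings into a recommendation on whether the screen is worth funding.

Start with what produces a reading. Blank-corrected growth at terbinafine dose d and inhibitor dose i can be written as

G(d,i) = G(0,i) × R(d,i).

The first factor captures the inhibitor's own toxicity. Dividing it out leaves R, and MIC80 is the lowest d giving R ≤ 0.2.

However, R reflects both lost Pkc1 protection and any interference between the compounds. These can cancel, so coinciding curves argue against Pkc1 only when interference is absent. Cercosporamide can miss terbinafine sensitization and reportedly even protects hypersensitive mutants. The evidence is narrow and chemical inactivation is unproven, but you can check whether it rescues a hypersensitive strain yourself.

The funding decision therefore needs new curves made with staurosporine. Titrate it alone, twofold from about 5 to 1,000 ng/mL, and keep the highest dose leaving about 90% growth. Repeat the gradient with and without that dose for 48 hours at 30°C, then calculate R.

A lower MIC80 favors the screen, subject to genetic confirmation because staurosporine inhibits many kinases. Each eventual hit will also need its own terbinafine compatibility check.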